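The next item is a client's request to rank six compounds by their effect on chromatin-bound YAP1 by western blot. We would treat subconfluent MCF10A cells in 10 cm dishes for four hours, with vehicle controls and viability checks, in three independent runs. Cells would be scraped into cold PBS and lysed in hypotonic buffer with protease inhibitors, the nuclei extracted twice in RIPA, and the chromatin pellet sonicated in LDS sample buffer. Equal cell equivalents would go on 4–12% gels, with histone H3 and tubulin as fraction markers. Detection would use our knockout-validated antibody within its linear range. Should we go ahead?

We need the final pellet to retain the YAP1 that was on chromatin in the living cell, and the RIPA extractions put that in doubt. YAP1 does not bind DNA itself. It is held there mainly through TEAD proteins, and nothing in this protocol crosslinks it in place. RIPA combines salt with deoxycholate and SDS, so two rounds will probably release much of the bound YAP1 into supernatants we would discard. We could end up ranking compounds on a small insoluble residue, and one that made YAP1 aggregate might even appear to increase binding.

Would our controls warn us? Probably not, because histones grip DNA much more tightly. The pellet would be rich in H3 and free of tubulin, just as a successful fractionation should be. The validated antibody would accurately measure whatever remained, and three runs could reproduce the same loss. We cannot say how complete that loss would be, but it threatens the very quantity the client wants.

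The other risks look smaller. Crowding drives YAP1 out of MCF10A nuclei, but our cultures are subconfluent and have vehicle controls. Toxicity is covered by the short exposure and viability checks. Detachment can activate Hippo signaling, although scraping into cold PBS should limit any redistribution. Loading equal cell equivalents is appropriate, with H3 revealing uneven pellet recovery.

The remedy depends on when YAP1 can first escape. Once cells are opened, dilution favors dissociation, so loss could begin in the hypotonic buffer and continue through even a mild extraction. That argues for fixing the contacts while cells are intact, with a permeable crosslinker that can be cleaved before electrophoresis, such as DSP. How much this matters may vary between laboratories, so we should measure it here.

We will not start as written. First we will treat cultures with vehicle or a control that drives YAP1 out of the nucleus, rinse off the medium, and process each with and without DSP, quenching with Tris before lysis and adding DTT only in the sample buffer. More pellet YAP1 with DSP would suggest washout from the native preparation. Because crosslinking might also trap bystanders, we will require tubulin depletion and a treatment response that agrees with immunofluorescence of matched cultures. If those hold, the three ranking runs will use crosslinked cells.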